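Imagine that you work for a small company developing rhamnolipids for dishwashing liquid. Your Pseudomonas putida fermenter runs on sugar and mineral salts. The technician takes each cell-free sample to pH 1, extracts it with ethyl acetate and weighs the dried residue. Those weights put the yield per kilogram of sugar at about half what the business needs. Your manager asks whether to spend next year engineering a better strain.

Repeat the extraction at pH 3, and measure what reaches the solvent, before you commit that year. Your apparent yield is the true yield multiplied by recovery. If recovery is around one half, which is quite plausible here, you may already own the strain you need.

Why should less acid help? Protonation favours the solvent, certainly. But very low pH also produces a thick interphase, thought to be protein that captures rhamnolipid. Drift toward neutrality and it returns. You are looking for the valley between those extremes.

Split a sample, keeping one portion untouched and setting the others to pH 1 and pH 3.0. Extract five parts liquid with one part ethyl acetate, then centrifuge. Use HPLC concentrations and actual volumes to find the mass in each solvent layer, and divide by the mass you started with. Testing only the leftover water would reassure you falsely, because both treatments can strip it almost completely.

We know the valley's position only roughly, from a single system, so explore pH 2 through 5 for your own broth. Then judge the strain by the untouched supernatant's titre, and judge the extraction by its organic recovery.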